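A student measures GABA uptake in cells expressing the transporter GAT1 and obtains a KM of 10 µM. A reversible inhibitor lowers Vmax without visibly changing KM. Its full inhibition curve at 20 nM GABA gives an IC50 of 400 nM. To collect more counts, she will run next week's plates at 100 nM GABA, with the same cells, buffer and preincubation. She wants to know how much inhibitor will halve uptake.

**Question 1. When would it be unsafe to reuse an IC50 from an inhibitor with these saturation curves?**

It is unsafe when the change in substrate moves much of the transporter into a conformation that the inhibitor prefers. A transporter with a slow return step faces outward at rest but accumulates facing inward as substrate approaches saturation. An inhibitor favoring that inward state can then become around three times more potent, while its modest reduction of KM is lost in fitting error. A prediction spanning that range calls for full inhibition curves at low and high substrate.

**Question 2. Can her change in GABA redistribute the transporter enough to matter?**

It cannot, because both concentrations are at most a hundredth of KM. First calculate the degree of saturation, θ = [S]/(KM + [S]). At 20 nM it is 0.02/10.02, or about 0.002. At 100 nM it is 0.1/10.1, or about 0.01. Nearly all the transporter is at rest in both assays.

Next, see how much this could affect potency using 1/IC50 = (1 − θ)/Kic + θ/Kiu, where Kic and Kiu are the apparent inhibition constants at rest and at saturation. Even if Kiu were ten times smaller than Kic, the old IC50 divided by the new one would be (1 + 9 × 0.01)/(1 + 9 × 0.002), or about 1.07. That is within ordinary assay variation.

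**Question 3. What should she do next week?**

She should use 400 nM inhibitor and expect about half the control uptake. As usual, she should include vehicle wells, subtract nonspecific uptake and keep the incubation within the linear period. She needs no additional substrate series for this purpose. Her record can describe the compound as apparently noncompetitive and give the IC50 together with the GABA concentration at which it was measured.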